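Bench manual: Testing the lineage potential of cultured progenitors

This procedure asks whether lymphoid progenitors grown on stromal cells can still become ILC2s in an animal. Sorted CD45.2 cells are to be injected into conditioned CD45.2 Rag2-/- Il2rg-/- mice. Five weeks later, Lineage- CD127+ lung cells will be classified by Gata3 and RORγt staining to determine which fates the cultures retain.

1. Give about three conditioned hosts vehicle alone. Untreated mice of this strain can have sparse Gata3-high, ST2- CD25- cells in this lung gate, which could suggest ILC2 potential where none exists. This is seen in some laboratories but not all, so check each colony and regimen.
2. Stain vehicle and wild-type lungs for viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25. Use fluorescence-minus-one controls and recipient-sized acquisitions, so that an empty gate is meaningful. Background is negligible if only wild type shows cells.
3. Where vehicle lungs contain cells lacking ST2 and CD25, add both markers to the ILC2 definition. This rule comes from six-week marrow grafts, so treat it as provisional for cultured cells.
4. Leave Gata3-high cells without both markers unassigned, since real progeny may be among them.
5. Confirm origin by donor label or genotyping when yields are close to vehicle, host cells bear the markers, or unassigned cells carry the claim. Small progenitor grafts often yield little, so start these cultures from congenically marked mice.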